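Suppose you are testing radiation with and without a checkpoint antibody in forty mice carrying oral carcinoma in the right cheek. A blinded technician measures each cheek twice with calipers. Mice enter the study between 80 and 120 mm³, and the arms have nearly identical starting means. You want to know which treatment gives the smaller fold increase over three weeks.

How many of those mice had a sizable tumor on entry? You cannot tell. Cheek tissue with hardly any cancer in it can read 100 mm³, however carefully your technician repeats the measurement. Those matching means may hide quite different arms. Calipers also tend to read high below roughly 200 mm³ and low above it, so your denominator swells, your numerator shrinks, and growth looks far flatter than it is.

So scan before you allocate. Use cone-beam CT with 0.2 mm voxels, without contrast. Have software align each head with its own reflection and total the extra tissue on the implanted side. This requires a healthy opposite cheek. Inspect the overlays, admit mice above the imaging floor, and randomize among animals of similar scanned volume. Compute fold-change from scans alone, with baselines comfortably larger than rescan error.

Without a scanner, randomize everyone on a preset day, give up fold-change, and compare later volumes. That fallback rests on reasoning, and the sizes I quoted on limited evidence, so see what tumor-free cheeks read in your own blinded hands.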